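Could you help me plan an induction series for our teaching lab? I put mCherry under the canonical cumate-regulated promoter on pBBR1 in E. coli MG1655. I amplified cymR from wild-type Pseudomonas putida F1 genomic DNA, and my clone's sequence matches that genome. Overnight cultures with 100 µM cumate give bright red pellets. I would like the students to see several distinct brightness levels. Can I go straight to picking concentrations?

Yes, go ahead with your plasmid. I would suggest rebuilding first if you had the evolved CymR^AM, whose S110G and A171V changes increase leak and compress the usable dose range on pBBR1. Your gene came unchanged from the wild-type genome, so it carries neither.

Grow cultures with solvent alone and with twofold cumate steps from about 3 to 200 µM, adding higher doses if brightness is still climbing. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600) for each, then give the class concentrations whose outputs are clearly separated.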